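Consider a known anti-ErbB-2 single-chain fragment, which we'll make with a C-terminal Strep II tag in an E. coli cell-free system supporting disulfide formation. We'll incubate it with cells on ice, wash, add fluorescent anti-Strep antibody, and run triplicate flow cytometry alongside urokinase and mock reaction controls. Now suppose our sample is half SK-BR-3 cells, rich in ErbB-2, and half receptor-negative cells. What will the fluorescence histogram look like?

Flow cytometry measures each cell separately, and in our stain a cell's brightness follows the amount of tagged fragment left on its surface after washing. Our cell-free system allows the fragment's disulfides to form, and working on ice limits internalisation, so bound fragment stays within reach of the anti-Strep antibody.

Could the tag get in the way of binding? It would have to cover or distort the antigen-binding loops, but Strep II is only eight residues long, and the C-terminus lies at the opposite end of the variable domain from those loops. With roughly a million receptors per SK-BR-3 cell, we would have ample signal even with a modest loss of affinity.

We therefore expect two well-separated peaks on a logarithmic fluorescence axis, each holding about half the events. The receptor-negative cells will sit near background, while the SK-BR-3 cells will be brighter by, at a rough estimate, one to two orders of magnitude. Our urokinase and mock controls should each give a single dim peak, with the same pattern across the triplicates.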